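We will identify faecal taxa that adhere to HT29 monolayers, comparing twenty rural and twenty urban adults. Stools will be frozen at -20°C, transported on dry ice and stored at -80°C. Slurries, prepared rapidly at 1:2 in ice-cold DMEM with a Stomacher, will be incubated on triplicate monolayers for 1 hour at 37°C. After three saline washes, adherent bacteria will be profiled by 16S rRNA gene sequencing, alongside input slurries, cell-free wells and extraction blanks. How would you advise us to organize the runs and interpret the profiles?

Freezing and oxygen will kill some bacteria, but DNA profiling still detects attached dead cells, and an hour starting cold allows little growth. These effects would distort the group comparison mainly if handling differed, so time at -20°C should be similar for both groups, with one thaw per sample.

A 1:2 slurry is thick, and particles could settle and survive washing without binding to cells. This matters if cell-free wells retain nearly as much as monolayers. The planned controls can show that, provided total 16S copies are measured, because proportions alone conceal the amounts. Bare plastic is a different surface, so its profile should flag doubtful taxa without being subtracted directly.

Concentrated stool could also loosen monolayers. Extensive loss within an hour is not the likeliest outcome, but a short pilot and inspection after washing would identify it.

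The design is suitable as planned. Each run should contain equal numbers of rural and urban donors, with randomised plate positions, matched cell passage and confluence, fixed thaw-to-inoculation times and a shared reference stool. Each donor's input, monolayers and cell-free wells should be extracted and sequenced together with blanks. Average the triplicates, calculate each taxon's log-ratio enrichment over that donor's input, and compare groups with run as a covariate. Taxa consistently enriched and recovered above background can be called HT29-adherent under these conditions. A group difference that disappears after accounting for input reflects differing supply, whereas one that persists suggests differing retention.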